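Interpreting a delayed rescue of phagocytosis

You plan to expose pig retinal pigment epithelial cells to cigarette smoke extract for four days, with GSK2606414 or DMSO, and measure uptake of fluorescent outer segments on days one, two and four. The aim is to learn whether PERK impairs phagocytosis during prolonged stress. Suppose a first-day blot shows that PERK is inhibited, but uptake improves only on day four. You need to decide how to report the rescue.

A delayed rescue can arise because blocking PERK takes time to affect the cell, or because the treatment has begun to affect another pathway. In Zika-infected human lung epithelial cells, GSK2606414 blocks PERK from the first day and also partially lowers IRE1α phosphorylation on the second and third. Early or PERK-only blots miss that change. Selectivity in smoke-stressed retinal cells is an open question, so examine both sensors on day four.

1. Prepare stressed and unstressed wells, each with drug or DMSO, on the same schedule as the uptake assay. Start with 1 μM drug in both sets and confirm viability.
2. On day four, lyse in 4% SDS, 125 mM Tris pH 6.8, supplemented with protease and phosphatase inhibitors.
3. Probe for PERK, phospho-IRE1α and total IRE1α with antibodies that recognize the pig proteins. Assess PERK phosphorylation from its band shift. Do not substitute ATF4 or spliced XBP1, since these markers can fade while the sensors remain phosphorylated.
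4. Measure bands at low exposure. Divide each sample's phospho-to-total IRE1α ratio by the ratio for unstressed DMSO wells from the same day.
5. Compare drug with vehicle across three independent repeats.
6. If phospho-IRE1α falls, blot days one and two to find when the decrease starts. Also try the drug in PERK-null cells, where a drug-induced drop indicates off-target action. Detecting the decrease does not remove its influence, so for each affected day, report uptake as the response to a treatment that lowers both PERK and IRE1α phosphorylation.

The result that supports your intended conclusion is a blocked PERK shift with unchanged phospho-IRE1α on day four, because it makes this confound unlikely at the time of the rescue. Add the day-four lysate wells to the plate layout now, and report the rescue as PERK-dependent once they show that pattern.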